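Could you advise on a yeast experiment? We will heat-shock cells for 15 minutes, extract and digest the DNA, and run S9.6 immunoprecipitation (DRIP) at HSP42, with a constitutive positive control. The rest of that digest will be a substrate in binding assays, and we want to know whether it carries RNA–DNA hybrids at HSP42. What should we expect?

You are purifying before measuring, which can shed delicate components and make them seem never to have existed. Detergent does this in Toxoplasma cysts, washing a protein off the edge so that it appears to have relocated. Likewise, DRIP can miss freshly induced hybrids, probably because they don't withstand extraction, so HSP42 may well read low beside a strong control.

That misleads only someone drawing conclusions about the cells, however. Your question concerns the digest itself, and any hybrid lost in making it is also missing from your substrate. Run ordinary DRIP on an aliquot, and report the HSP42 enrichment as a property of that preparation.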